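A reagent's label fixes only some of its properties, and the rest can vary between preparations. Today's reading supplied an example. Fucosidase from bovine kidney, used to detect fucose on sugar chains, can make a fucose-free chain appear to carry it. A contaminating enzyme probably removes a different sugar overnight, and the named enzyme gets the credit.

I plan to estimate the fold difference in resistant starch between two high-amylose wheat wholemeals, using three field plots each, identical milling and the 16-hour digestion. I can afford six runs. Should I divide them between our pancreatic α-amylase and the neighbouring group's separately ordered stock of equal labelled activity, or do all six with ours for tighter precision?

I too would be trusting one tissue extract to represent every preparation of that name, and repeats would only reproduce its peculiarities. My amylase stands where the fucosidase did, and I might credit the wheat with an enzyme effect. The analogy doesn't establish contamination, though, or say whether my ratio would be high or low.

Nor would a clean standard help me. Swapping α-amylase lots can double a wholemeal reading with hardly any change in purified starch or kit controls. The shift depends on the flour, so a nearly twofold gap can almost vanish.

I'll divide the runs, first confirming that the lot numbers differ. Each lot gets both flours side by side, with every other reagent shared. If the ratios conflict, I'll give both and limit my claim to their common ground.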